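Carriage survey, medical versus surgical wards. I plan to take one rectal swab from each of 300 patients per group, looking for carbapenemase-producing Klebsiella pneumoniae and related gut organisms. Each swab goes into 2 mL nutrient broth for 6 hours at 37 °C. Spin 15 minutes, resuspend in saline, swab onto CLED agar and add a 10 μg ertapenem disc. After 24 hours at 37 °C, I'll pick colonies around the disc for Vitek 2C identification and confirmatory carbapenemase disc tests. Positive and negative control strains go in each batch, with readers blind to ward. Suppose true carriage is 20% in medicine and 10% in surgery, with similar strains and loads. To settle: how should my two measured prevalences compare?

Let's start with what a colony near the disc tells us: something there can grow in ertapenem. If nobody carried a carbapenemase producer, we could still see enterococci, yeasts, Pseudomonas, or enterobacteria combining porin loss with ESBL or AmpC. Counting those would inflate both prevalences and could blur the difference. However, we identify the colonies and confirm carbapenemase activity, so few should reach the final count.

Now, what could hide a real producer? We might worry that 24 hours is too short. But Klebsiella and its relatives normally form clear colonies overnight on CLED, and we have already given them six hours in broth. A substantial undercount would require many patients to carry only unusually slow variants, which is unlikely. A second day would probably add mostly background growth.

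We could also miss very light carriers, or weakly resistant producers, such as some OXA-48 strains, that grow only among the other flora at the zone edge. This probably costs us some sensitivity. With similar strains and loads, though, we should lose the same fraction in each group. To erase a twofold difference, detection would have to be half as good in medicine as in surgery, and nothing here suggests that.

So let's put numbers on it. We expect about 60 true carriers in medicine and 30 in surgery. If sensitivity is 80–90%, as a rough illustration, we find 48–54 and 24–27, giving 16–18% against 8–9%. Our measured prevalence should therefore be about twice as high in medicine, with both figures somewhat below the truth. Sampling will move the ratio around, but 300 patients per group gives us roughly 85–90% power to detect that difference, and we can run the survey as planned.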